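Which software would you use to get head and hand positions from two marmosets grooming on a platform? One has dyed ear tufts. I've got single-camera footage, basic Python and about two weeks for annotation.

I'd use DeepLabCut, which needs little Python. The dyed tufts let you track both marmosets in a single-animal project, skipping the step that groups points into animals and often drops them during contact.

1. Label the nose, both tufts and both hands, plus shoulders and elbows to help link each hand to its owner.
2. Give each animal its own body parts, such as dyed_nose and plain_nose.
3. In week one, label about 300 frames across sessions, mostly during contact, skipping hidden points. Train on a GPU, using Colab if necessary.
4. In week two, correct 150 to 200 frames where it fails and retrain.
5. Check two videos excluded from training, especially for hands assigned to the wrong animal, since tufts may not settle ownership. Hidden points get predictions too, so start with a confidence cutoff of 0.6 and fill only gaps of a few frames.

If hands get swapped or either animal often leaves view, try the same labels in multi-animal DeepLabCut with identity set to true, or multi-animal SLEAP if a colleague already uses it. If you ultimately need only who grooms whom and for how long, scoring in BORIS may be quicker.

Before committing, try labeling 20 typical grooming frames. Hands disappear into fur, and if you can't see them, use wrists instead. One camera gives only 2D positions, so a hand overlapping the partner isn't necessarily touching it.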